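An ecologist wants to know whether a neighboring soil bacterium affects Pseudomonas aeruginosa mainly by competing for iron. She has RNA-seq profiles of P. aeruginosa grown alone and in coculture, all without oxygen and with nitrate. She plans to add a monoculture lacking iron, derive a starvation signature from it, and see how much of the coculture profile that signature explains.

A signature is a set of ratios, each equal to treated expression divided by control expression. On a log scale, each is roughly the sum of an iron-regulated response, a growth effect, and any side effects. Matching profiles reveals iron competition only if the first term is substantial.

During nitrate respiration, removing iron makes that term small. Cells nearly cease growing and lose iron, yet PrrF and pvdS hardly move, perhaps because responding takes energy from iron-dependent enzymes. Her signature could largely describe arrest and miss real competition.

She therefore needs restriction that preserves growth, which Fe(II) binding by calprotectin provides. She should grow monocultures for about 8 hours in replete medium with 5 µM Fe(II) and 1 mM calcium, adding either 10 µM calprotectin or buffer. She can then compute log2(calprotectin/buffer) for each gene and compare it with log2(coculture/monoculture).

The third term now includes zinc, manganese, and nickel withholding, so she should track znuA and mntH2 and base conclusions on known iron-regulated genes. Because findings differ among laboratories, she must first see viable counts, PrrF, and pvdS rise together.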